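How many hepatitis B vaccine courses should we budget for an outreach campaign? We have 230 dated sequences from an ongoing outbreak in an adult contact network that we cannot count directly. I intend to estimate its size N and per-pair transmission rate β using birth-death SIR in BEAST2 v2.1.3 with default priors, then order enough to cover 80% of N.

Check N first, or you could order about five times too much. Those settings tend to exaggerate N by that factor while understating β roughly tenfold. Re-estimate both by approximate Bayesian computation: propose values, simulate trees, and favor proposals whose trees match your time-scaled phylogeny under a tree-shape kernel. That typically lands much closer, though BEAST2 remains preferable for removal and sampling rates. Because results differ across laboratories, try both approaches on mock alignments from similar networks of known size, and base your order on whichever recovers N.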